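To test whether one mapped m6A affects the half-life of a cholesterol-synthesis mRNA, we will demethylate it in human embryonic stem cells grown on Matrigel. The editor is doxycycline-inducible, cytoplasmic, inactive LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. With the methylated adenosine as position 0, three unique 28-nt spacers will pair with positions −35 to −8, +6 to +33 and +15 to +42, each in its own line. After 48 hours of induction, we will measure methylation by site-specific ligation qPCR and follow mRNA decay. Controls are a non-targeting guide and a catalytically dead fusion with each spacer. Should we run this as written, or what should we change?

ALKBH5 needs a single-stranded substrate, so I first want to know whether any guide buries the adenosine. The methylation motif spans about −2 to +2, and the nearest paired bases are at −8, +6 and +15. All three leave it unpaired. But is an unpaired base actually what this editor needs? I have taken a property of the free enzyme and used it to place guides for a truncated domain tied closely to Cas13a. Its working window belongs to the whole construct, so offsets that suit other Cas13 editors need not transfer.

That is as far as the argument goes, and it would not tell me to cover the site. It took experimental measurements on this fusion to suggest that editing generally requires the spacer to overlap the adenosine, with a gap of only a few nucleotides being enough to lose it. Nobody has established how the covered base becomes accessible, and the boundary has been mapped only sparsely. Assaying a centred guide beside one of the present guides would check it for this transcript.

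I would not run these spacers, as all three probably lie outside the window. I would build the lines with spacers pairing across position 0, beginning with −14 to +13. Keep the non-targeting and spacer-matched dead controls, and establish by ligation qPCR that methylation falls before following decay.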